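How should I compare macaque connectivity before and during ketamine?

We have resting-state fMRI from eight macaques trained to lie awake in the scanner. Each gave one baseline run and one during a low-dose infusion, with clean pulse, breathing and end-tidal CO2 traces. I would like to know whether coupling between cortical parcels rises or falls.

The usual approach is to regress out motion and your traces, but spatially structured artefacts survive this. If ketamine adds more of them, they look like stronger coupling. In humans, mostly increases after physiological or tissue regression can become mostly decreases after independent component analysis (ICA) denoising. That evidence is limited, so check in your animals.

Run spatial ICA on each run, and inspect the noise labels in both states. Regress out together the noise time courses, 24 motion terms, cardiac and respiratory phase, heart rate, respiratory volume and CO2, after high-passing data and regressors at 0.01 Hz. Repeat with physiology only, white matter and cerebrospinal fluid only, and ICA only, always retaining motion.

Next, phase-randomise each ICA and physiological regressor until its correlation with the original has magnitude below 0.1, and add these to the tissue model. If that mimics ICA, suspect nonspecific signal loss.

For each pipeline, test atanh(r_drug) − atanh(r_baseline) across animals with false discovery rate correction. Call shared changes robust. Favour ICA if drug-related noise is substantial or unknown, but show every version, because ICA can remove neural signal.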